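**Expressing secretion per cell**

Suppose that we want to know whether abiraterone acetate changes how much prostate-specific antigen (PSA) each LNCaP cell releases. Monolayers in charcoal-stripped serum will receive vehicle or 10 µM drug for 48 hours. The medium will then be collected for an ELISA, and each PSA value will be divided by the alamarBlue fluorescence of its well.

Under these conditions, abiraterone acetate raises alamarBlue fluorescence while DNA and ATP stay flat or fall slightly. The extra signal does not represent extra cells, so dividing by it understates secretion from treated cultures. A cell-free blank misses the error because the drug does not change the dye by itself.

After collecting the medium, lyse the cells and measure DNA with PicoGreen. Cross-check with ATP in parallel wells. Neither shows the false rise, although their agreement with direct counts here remains unconfirmed, so count a few wells. Report PSA per unit of DNA.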